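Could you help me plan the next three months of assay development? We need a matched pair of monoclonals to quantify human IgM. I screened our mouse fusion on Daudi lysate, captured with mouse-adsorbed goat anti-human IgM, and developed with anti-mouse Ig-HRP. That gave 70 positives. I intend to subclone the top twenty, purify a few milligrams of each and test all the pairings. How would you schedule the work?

A top twenty taken from those readings could be full of antibodies that never bind human IgM, leaving you nothing to pair. Your capture serum may retain mouse IgM despite adsorption, and your conjugate would report it regardless of specificity.

Spend the first week securing the shortlist.

1. Freeze backups, then assay all 70 with both your existing conjugate and protein G-HRP, which is blind to IgM. The protein G plates need F(ab')2 capture, or the goat coat itself will light up.
2. Include unrelated mouse IgM and a known mouse IgG against human IgM. Only the latter should register with protein G. Evidence on how often sera cross-capture is sparse, so also check the unrelated IgM in your old format without lysate.
3. Advance lysate-dependent double positives. Isotype all hits to rescue IgGs that protein G detects poorly.
4. Verify binding on purified human IgM and on cells with and without IgM.

Use the next six weeks or so to subclone verified cultures, and the remainder for purification and pairing, even if fewer than twenty qualify.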